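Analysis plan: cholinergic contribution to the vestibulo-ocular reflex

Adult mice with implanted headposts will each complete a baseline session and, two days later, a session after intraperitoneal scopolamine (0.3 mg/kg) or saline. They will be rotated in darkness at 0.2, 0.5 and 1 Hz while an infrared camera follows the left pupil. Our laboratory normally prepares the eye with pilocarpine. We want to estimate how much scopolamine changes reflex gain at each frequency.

The recorded eye will receive brimonidine 0.2%/timolol 0.5% as well as pilocarpine in every session, including baseline and saline sessions. Scopolamine blocks the muscarinic sphincter receptors that pilocarpine needs, so our usual preparation may leave the pupil too wide to track. Brimonidine weakens the opposing dilator by reducing noradrenaline release. Treating all sessions alike keeps the drops from being confounded with scopolamine.

The benefit rests on reported experience and the schedule is unvalidated, so we will pilot it in darkness under scopolamine. We will apply 1–2 μL of brimonidine/timolol at injection and a similar volume of 1–2% pilocarpine five minutes later, wicking away excess each time. Recording will start about 15 minutes afterward and end within 90 minutes of injection. We will keep the smallest effective dose.

Because brimonidine can sedate, we will monitor alertness and temperature and compare the combination with pilocarpine alone in saline-injected pilot mice.

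Gain will be eye amplitude divided by table amplitude, with calibration corrected for pupil diameter. Groups will be compared at matching times.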